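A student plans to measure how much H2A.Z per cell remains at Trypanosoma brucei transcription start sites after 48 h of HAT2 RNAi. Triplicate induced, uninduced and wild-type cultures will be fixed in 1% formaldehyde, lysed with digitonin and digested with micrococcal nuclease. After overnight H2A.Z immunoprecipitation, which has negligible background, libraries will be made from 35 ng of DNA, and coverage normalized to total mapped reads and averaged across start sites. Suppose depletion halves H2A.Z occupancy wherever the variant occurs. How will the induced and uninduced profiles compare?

Let's follow some illustrative numbers. Suppose uninduced cells yield 100 units of immunoprecipitated DNA, with 80 from start sites. The same number of depleted cells yields 50 units, with 40 from start sites. Either way, start sites contribute 80%.

We then take 35 ng from each and normalize to total mapped reads. Both steps discard the difference in yield, which is where the entire twofold effect lies. Substantial constant background could have preserved some contrast, but here background is negligible.

We might also worry that extra H2A.Z deposited elsewhere would steal reads and mimic a loss at start sites. That requires a change in distribution, though, and we have stipulated the same halving everywhere, so it contributes nothing here.

We should therefore expect essentially superimposable induced, uninduced and wild-type profiles, with a ratio near 1 despite a true ratio of 0.5. To measure H2A.Z per cell, we should add a fixed amount of foreign chromatin per counted cell before immunoprecipitation, ensure it is captured, using its own antibody if necessary, and scale to its reads. Sequencing the inputs checks the mixing ratio, and blotting chromatin from equal cell numbers provides an independent check. The calibrated induced profile should then stand at half height.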